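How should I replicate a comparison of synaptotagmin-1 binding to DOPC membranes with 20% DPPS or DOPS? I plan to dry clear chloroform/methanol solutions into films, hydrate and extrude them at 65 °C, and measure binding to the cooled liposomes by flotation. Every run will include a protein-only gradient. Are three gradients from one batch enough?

Best answer: Aggregated protein masquerading as bound protein is the common fear, and your protein-only gradient would reveal any that reached the top. What catches my eye is a hard-to-dissolve lipid serving as the experimental variable. Such material can go missing when it must be transferred in a liquid that won't hold it. That happens when DPPS is painted from decane, which is why planar fusion pore bilayers need it dried on from water and then resealed with plain decane.

Your procedure has no decane stage. The lipids start fully dissolved, and you hydrate the whole film above the DPPS melting transition, so make the liposomes as planned. Three gradients from one batch measure only assay scatter, however. Prepare at least three independent batches of each composition, run the two compositions side by side, and treat each batch as one replicate.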